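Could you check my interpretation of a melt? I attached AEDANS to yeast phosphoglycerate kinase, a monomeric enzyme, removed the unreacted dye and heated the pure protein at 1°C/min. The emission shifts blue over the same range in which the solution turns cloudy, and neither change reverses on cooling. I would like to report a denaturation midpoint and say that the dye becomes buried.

Most people would fit the step and attribute it to burial in denatured or aggregated protein, and that is appropriate here.

That reading can mislead when the dye sits on a subunit that can leave a complex. A freed myosin light chain, for example, can emit further to the blue than a bound one. Your enzyme is a monomer with no partner to leave, so there is no separate free-subunit spectrum to measure.

Go ahead with the ordinary analysis. Using excitation at 365 nm, calculate I450/I535 at each temperature. Scale it from zero to one between the baselines before and after the step. Fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d is the width.

Call the result an apparent denaturation midpoint, and give the heating rate and protein concentration, because the process is irreversible and involves aggregation. Show the cloudiness alongside it. You can describe the dye as entering less polar surroundings, consistent with burial, although these data do not separate unfolding from aggregation.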